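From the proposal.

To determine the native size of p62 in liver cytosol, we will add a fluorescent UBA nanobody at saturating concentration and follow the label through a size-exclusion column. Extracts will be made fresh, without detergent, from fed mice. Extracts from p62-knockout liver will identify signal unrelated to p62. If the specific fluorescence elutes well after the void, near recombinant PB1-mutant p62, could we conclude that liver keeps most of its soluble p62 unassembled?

Reviewer's comment. Off-target labelling would be most readers' objection, and the knockout extract answers it.

However, the probe is bound to an assembly before that assembly is measured. This works only if labelling leaves the subunits together, and choosing a site remote from their contacts does not ensure it. A probe that separates them will report small particles however large they were originally.

Your nanobody could therefore create the very population that you propose to discover. The error would be towards underestimating size, and a reagent's effect would be presented as liver physiology.

The precedent is close: one UBA nanobody shifts full-length p62 from the void to about the position of a PB1 mutant, although the PB1 domain is intact. How it disrupts the oligomers is unknown, and your probe may or may not do likewise.

Please split each extract, fractionate one half without nanobody and the other with it, and immunoblot every fraction for p62 after separation. If full-length p62 leaves the early fractions and reappears later only with the probe, labelling is altering its size, and the untreated profile is the one to report. Also titrate the probe against purified wild-type p62, using K7A/D69A as the late marker. Even if untreated p62 co-elutes with that mutant, do not call it monomeric on this evidence.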